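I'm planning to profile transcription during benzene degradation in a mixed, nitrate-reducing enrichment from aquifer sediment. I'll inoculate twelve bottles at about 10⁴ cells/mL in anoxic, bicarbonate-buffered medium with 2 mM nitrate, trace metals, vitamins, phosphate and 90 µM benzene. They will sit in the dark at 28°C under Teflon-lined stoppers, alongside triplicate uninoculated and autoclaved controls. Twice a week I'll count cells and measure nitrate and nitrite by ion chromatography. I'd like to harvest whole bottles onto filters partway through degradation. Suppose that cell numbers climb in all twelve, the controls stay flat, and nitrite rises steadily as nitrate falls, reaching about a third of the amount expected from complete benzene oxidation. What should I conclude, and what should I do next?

That pattern would show that something is growing and respiring nitrate, but it would not yet show that benzene is the electron donor. Oxidising 90 µM benzene completely, with nitrate reduced to nitrite, would give about 1.35 mM nitrite, so your signal is roughly 0.45 mM. Nitrite is a good stand-in for substrate use when the substrate dwarfs every other donor, as in a culture fed millimolar acetate. Here, about 3 mg/L of other degradable organic carbon could account for all of it.

Sediment carryover is probably minor with such a dilute inoculum, and your flat controls argue against abiotic nitrate reduction or contaminated medium. They cannot reveal donors that only living cells use, however. Vitamins, any organic chelator in the trace metals, and organic traces in the water could each contribute. If you seal the bottles in an anaerobic chamber, a few percent hydrogen in the headspace could supply the whole signal. Growth does not settle the matter, because even 1 mg/L of carbon can support around a million cells per mL. Agreement among twelve bottles does not help either, since they share one medium.

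Anaerobic benzene degraders also tend to grow slowly, often after long lags, so there is a substantial risk that faster community members grow first on these other donors. You could then get excellent, reproducible transcriptomes from cells that have not touched benzene. I cannot say that this is the likelier explanation, but nothing you are measuring excludes it.

Do not harvest on nitrite alone. Measure benzene by headspace gas chromatography in the live bottles and sterile controls, which will account for sorption and leakage, and include three live bottles without benzene, otherwise prepared identically. If your reading is right, roughly 30 µM or more should have gone relative to the sterile controls. Filter when a third to a half has been consumed, benzene is still falling, and nitrite clearly exceeds that in the benzene-free bottles.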